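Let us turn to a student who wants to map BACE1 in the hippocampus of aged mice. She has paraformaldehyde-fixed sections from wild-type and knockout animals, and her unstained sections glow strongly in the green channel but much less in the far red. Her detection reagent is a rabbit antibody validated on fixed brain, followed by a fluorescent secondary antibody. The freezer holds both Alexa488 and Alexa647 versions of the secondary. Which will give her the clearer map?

She should take Alexa647, for the ordinary reason that her tissue is darker in that channel.

When would that reasoning get you into trouble? It can fail when the dye is attached to a small-molecule inhibitor. There the dye is about as large as the drug and becomes part of the ligand, even on a linker that points into solvent. An Alexa647 conjugate can be a hundredfold less potent than its rhodamine counterpart, and may stain live cells yet fail on fixed ones. For such a probe, you choose the dye for binding first.

But look at what carries her dye. It sits on a secondary antibody, a protein over a hundred times its mass. BACE1 is recognized by the unlabeled primary, which binds before any dye arrives. Changing the color cannot alter that interaction.

So she blocks, applies the primary, washes, and adds the Alexa647 secondary. After a final wash, she images the wild-type sections alongside knockout and secondary-only controls at identical settings, and draws her map.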